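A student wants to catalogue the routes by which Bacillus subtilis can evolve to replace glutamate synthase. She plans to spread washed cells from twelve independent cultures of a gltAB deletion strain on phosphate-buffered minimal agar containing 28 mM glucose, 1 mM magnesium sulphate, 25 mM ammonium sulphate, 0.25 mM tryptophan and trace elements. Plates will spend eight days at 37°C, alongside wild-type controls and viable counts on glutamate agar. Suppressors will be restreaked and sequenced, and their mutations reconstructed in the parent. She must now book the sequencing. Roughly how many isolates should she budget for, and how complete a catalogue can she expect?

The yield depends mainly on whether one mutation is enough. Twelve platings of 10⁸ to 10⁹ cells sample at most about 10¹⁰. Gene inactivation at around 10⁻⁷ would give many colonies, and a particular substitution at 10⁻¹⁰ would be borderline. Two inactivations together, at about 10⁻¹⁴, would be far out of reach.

Those figures leave open what a single mutant would need from the plate in order to grow. The likely substitutes are glutamate dehydrogenase or aspartase, both of which normally release ammonium. Driving either backwards fast enough to supply most of the cell's nitrogen could take far more ammonium than the native pathway requires. The planned 50 mM might therefore support the wild type well and still leave a useful mutant unable to form a colony. More cells would do little about that, whereas more substrate might make one mutation sufficient.

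This is only a possibility, but it is cheap to test in the first experiment. She should divide each washed culture among plates with 25, 65 and 130 mM ammonium sulphate, using the wild type to reveal any toxicity. She should count on few or no isolates from the original recipe and book only after colonies restreak, allowing up to two per culture plus the parent. Those 25 or so genomes would give a partial catalogue, tied to the ammonium levels she tried.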